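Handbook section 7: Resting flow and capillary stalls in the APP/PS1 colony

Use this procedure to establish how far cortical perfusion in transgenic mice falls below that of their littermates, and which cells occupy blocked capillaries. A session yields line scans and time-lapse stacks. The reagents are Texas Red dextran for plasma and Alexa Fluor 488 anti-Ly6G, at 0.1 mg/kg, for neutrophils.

1. Inject dextran alone and record flow. Report the deficit from these scans, because even a dose of anti-Ly6G that leaves neutrophil numbers intact can improve flow in amyloid mice, probably by reducing adhesion. Littermates have little obstruction to relieve, so dosing everyone alike can still narrow the gap.
2. Count stalls now, as motionless shadows in the bright plasma. This requires no antibody.
3. Give anti-Ly6G last, to identify the cells. Later stall counts and durations may run low, and finding some labelled cells still stuck does not show that none were freed.
4. Rescan the same vessels over a normal session's length in both genotypes, giving other mice vehicle or isotype to reveal drift. Test the genotype-by-treatment interaction. We check locally because low-dose evidence is limited to one amyloid model and other labs' findings are mixed.
5. Describe any older, uncalibrated result from labelled mice as "deficit after anti-Ly6G, probably an underestimate". Do not adjust it with someone else's factor, since the response may depend on dose and strain.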